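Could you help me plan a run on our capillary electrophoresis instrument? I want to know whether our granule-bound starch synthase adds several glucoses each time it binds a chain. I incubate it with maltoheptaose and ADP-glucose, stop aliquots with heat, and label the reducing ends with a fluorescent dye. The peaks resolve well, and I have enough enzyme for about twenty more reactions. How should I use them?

Add an acceptor of eight or more glucoses, and run maltotriose beside it. Maltoheptaose may sit just below a switch: the barley enzyme appears to release short chains after each addition but retain them from about eight units, where activity roughly triples. Your enzyme may differ, so measure initial rates, k, across lengths at one subsaturating molarity. Predict concentrations, c, for one addition per binding with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where n is length. Compare both time courses with this at equal glucose incorporation. An early excess of long chains supports repeated additions.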